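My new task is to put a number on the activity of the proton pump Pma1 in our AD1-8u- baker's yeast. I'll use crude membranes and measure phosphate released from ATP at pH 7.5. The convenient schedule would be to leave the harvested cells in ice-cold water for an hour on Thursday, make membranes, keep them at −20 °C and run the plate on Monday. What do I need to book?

I need the centrifuge and plate reader on the same day. In crude AD1-8u- membranes, that hour of starvation followed by storage at −20 °C leaves Pma1 undetectable at pH 7.5 within four days, so Monday's plate would miss the pump. Each step is costly even alone. If I later switch strains or conditions, I'll compare my routine with fresh, unstarved membranes first. For this job, I'll break the cells straight after spinning them out of their medium and assay the membranes on Thursday, without ever freezing them.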